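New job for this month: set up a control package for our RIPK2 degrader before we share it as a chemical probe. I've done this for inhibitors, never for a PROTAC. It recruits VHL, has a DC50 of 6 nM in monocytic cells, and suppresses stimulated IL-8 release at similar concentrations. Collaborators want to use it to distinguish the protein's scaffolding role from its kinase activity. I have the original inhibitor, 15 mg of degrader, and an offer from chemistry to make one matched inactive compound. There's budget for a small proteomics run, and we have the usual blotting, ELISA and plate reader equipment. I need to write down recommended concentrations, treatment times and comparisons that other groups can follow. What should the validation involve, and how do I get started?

Ask chemistry for the cis-hydroxyproline epimer, which loses VHL binding but keeps the warhead. Confirm similar cellular RIPK2 engagement, by NanoBRET if accessible. Your 15 mg is ample, so aliquot a 10 mM DMSO stock and keep most dry.

Start by blotting 0.1 nM to 10 µM at 4 and 24 hours, with viability alongside, then run a time course and washout. Recommend the lowest dose giving maximal loss, probably 30 to 100 nM for 4 to 6 hours. Confirm rescue by one hour's pretreatment with 1 µM MLN4924 or excess VHL ligand, reading out by blot because MLN4924 itself blocks NF-κB signaling. Spend the proteomics on vehicle, degrader and epimer in triplicate at your recommended conditions.

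For IL-8, titrate degrader, epimer and inhibitor together, pretreating for four hours before MDP stimulation, with TNF as a RIPK2-independent control. A gap between degrader and epimer shows what degradation adds. If they overlap, inhibition may explain the suppression.

Warn collaborators that many RIPK2 inhibitors also disrupt XIAP binding, and therefore scaffolding, while kinase activity is largely dispensable for NOD2 signaling. Separating the two roles convincingly needs knockout cells reconstituted with wild-type or kinase-dead RIPK2.

Ship all three compounds with a page of conditions, noting any hook effect and asking users to confirm degradation in their own cells.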